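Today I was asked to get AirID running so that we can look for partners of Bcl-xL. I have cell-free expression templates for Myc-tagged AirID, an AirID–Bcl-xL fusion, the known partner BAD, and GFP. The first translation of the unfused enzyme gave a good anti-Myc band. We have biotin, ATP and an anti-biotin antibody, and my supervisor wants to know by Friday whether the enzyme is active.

Most people would add biotin to the free enzyme and look for a band at its own size. That works for BioID and TurboID, but unfused AirID stays blank even when active. I could lose the week repairing something that was never broken. The biotin has to be measured on another protein, so this is my plan.

First, I will use the tag blot to mark where the enzyme runs, at roughly 35 kDa plus the tag, and confirm expression of the other proteins.

Second, I need an AviTag substrate, ideally 60 kDa or so to keep it clear of the enzyme. I will incubate it with biotin and ATP, with and without AirID. An enzyme-dependent band at the substrate's size answers Friday's question. It shows only catalysis, however, since plain BirA would do the same.

Third, I will test proximity labelling. I will mix the fusion with BAD for one hour at 26 °C, add 500 nM biotin, and allow three more hours. The band that counts is BAD. The fusion could be labelled too, as AirID fusions can be, and that would not contradict a blank for the free enzyme.

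Fourth, I will run free AirID with BAD, and the fusion with GFP. If I can get a Bcl-xL inhibitor, I will include it to block binding. A no-template reaction will reveal the extract's own biotinylated proteins. I want a labelling time at which BAD is obvious and the controls are close to background.

If only the AviTag substrate is labelled, I will look into binding, fusion orientation and accessible lysines on the partner. If neither is labelled despite good expression, I will question the enzyme, biotin and ATP.

The missing self-band has not been widely examined, so trace labelling remains possible. I can check that position in my substrate reaction without basing my verdict on it.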